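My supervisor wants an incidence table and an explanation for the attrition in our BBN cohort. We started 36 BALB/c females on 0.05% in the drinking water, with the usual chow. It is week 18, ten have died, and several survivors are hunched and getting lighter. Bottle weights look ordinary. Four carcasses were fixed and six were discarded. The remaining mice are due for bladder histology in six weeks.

The natural first move is to write off the deaths as BBN intolerance and wait for bladder tumors. That would cost more animals and probably miss their disease. By this stage, chow-fed BALB/c females have bladder cancer less than a fifth of the time, whereas about nine in ten evaluable mice have urothelial carcinoma higher up. Invasive cancer of the renal pelvis or ureter best explains our attrition, and losses before week 20 should be expected.

I will call the veterinarian today and arrange collection now. From the 26 survivors and four fixed carcasses, I need sections of each renal pelvis, each whole ureter, and the bladder, including anything that looks healthy.

My table will separate the sites. The upper tract count, N, is left positives plus right positives minus bilateral cases. If all are readable, observed incidence is N/30, and the discarded mice give limits of N/36 and (N + 6)/36. I will identify the chow too, as feed influences tumor site.

The evidence behind this diagnosis is modest. If the wasting mice lack invasive tumors, I must keep looking.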